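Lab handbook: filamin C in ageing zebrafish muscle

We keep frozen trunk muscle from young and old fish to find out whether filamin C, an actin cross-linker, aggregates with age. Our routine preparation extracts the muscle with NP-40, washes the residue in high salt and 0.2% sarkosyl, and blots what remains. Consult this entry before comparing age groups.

1. Probe the routine pellet for actin. If actin remains, functional filamin probably does too, and its loss can lower the signal even while aggregates increase.
2. On pilot muscle, try a harsher series: 0.5% Triton, 1.6 M sucrose, overnight 1 M NaCl with DNase I, then 0.5% sarkosyl. Extra sarkosyl alone may not remove actin.
3. Adjust until actin is undetectable and a known aggregate remains. Both checks matter, because mild washes also retain aggregates.
4. Judge aggregation from this harsher pellet, since the routine one can rank the ages backwards.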